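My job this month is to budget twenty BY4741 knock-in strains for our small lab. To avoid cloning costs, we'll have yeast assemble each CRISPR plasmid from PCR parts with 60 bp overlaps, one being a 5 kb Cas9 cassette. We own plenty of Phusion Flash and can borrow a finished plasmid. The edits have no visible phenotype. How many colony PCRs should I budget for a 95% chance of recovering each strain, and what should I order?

The screening bill depends on p, the number of edited colonies divided by the total. For a 95% chance of at least one hit, I need n = ln(0.05) / ln(1 − p), rounded up.

I can't assume that an accurate polymerase puts p near one. Colonies grow as long as their plasmid has a marker and origin, and missing parts spoil more edits than mutations do. Cas9 made with Phusion Flash assembles poorly, giving p around 0.4, or six colonies per strain. PrimeSTAR GXL, though less accurate, improves p about 1.5-fold, which means four. Across twenty strains, that is about 120 reactions against 80.

For one easily screened clone from a fragment already on hand, I'd just pick extra colonies. For a continuing pipeline I want the better fraction, so this is my plan.

1. I'll make the plasmid parts with GXL and use up our Phusion Flash on donors. Padded primers and a split cassette get no money, as I don't expect either to help.

2. I'll purify and dilute each plasmid part, then re-amplify it with primers of about 20 nucleotides matching its first and last bases. Reusing the tailed primers would be a false economy, because they amplify fragments lacking overlaps too.

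3. The borrowed plasmid and a water blank will run alongside. A failed plasmid or a positive blank means fixing the test. If only the plasmid amplifies, I'll remake and retest. If the fragment also amplifies, I'll continue.

4. Each lithium acetate and PEG transformation will get 50 fmol per plasmid part, 500–1000 ng per donor part and a 45-minute heat shock at 42 °C.

5. I'll measure p on the first strains. If it is low, I'll amplify across plasmid junctions in unedited colonies and first try remaking any repeatedly absent part. Complete plasmids would send me to the guide, donor and locus.

I'll order a small pack of GXL, the end and junction primers, and reagents for 80 colony PCRs plus controls and repeats.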